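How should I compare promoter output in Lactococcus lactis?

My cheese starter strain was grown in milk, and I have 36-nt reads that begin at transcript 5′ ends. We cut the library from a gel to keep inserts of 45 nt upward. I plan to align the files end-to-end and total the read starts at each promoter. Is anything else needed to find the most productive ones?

Direct alignment assumes your gel excluded short inserts, yet roughly half the reads can still hit 3′ adapter, and most of those won't map. Search for your adapter and trim it, keeping 5′ ends intact. Rescue leftovers by shortening their 3′ ends one base at a time until they match exactly, down to about 14–16 nt.

Then count starts separately by insert length, accepting inserts as short only where adapter follows. Some loci may give mostly short products, so one combined total could make them look more productive than they are.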